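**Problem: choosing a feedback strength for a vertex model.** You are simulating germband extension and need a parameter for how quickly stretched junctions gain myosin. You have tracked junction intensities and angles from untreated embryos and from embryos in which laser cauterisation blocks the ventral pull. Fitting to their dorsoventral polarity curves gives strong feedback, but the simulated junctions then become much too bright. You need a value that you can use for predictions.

**Likely cause:** The pull rotates myosin-rich junctions towards dorsoventral, and your fit attributes the resulting rise in score to recruitment.

**Fix:** In both real and simulated cells, regress junction intensity on angle using m + a·cos2θ + b·sin2θ. Compute A = √(a² + b²) for individual cells, then average per embryo. Refit the feedback to A and dA/dt, and use junction alignment separately to constrain the mechanics. Experimental support for this feedback varies among labs, so check whether your parameter's confidence interval includes zero before making predictions.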